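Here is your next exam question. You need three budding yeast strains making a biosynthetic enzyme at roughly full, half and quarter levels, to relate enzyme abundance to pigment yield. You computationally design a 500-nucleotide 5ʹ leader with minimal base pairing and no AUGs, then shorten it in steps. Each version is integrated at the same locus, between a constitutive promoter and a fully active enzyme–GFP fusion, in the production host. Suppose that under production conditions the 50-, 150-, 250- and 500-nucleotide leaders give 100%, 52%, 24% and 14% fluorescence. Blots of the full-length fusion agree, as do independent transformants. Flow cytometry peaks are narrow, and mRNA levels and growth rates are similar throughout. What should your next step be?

You wanted roughly 100%, 50% and 25%, and the first three leaders give 100%, 52% and 24%. Before accepting such a convenient match, let us see whether those numbers could reflect something other than the amount of enzyme.

These cells make pigment, which might absorb the excitation or emitted light, or fluoresce itself. Cleaved GFP would also glow without contributing any catalysis. However, a blot of the full-length fusion is indifferent to the optical properties of the cell and separates out free GFP. The blots agree with the fluorescence, so neither explanation has much room.

An average can also conceal a mixture. Half the cells expressing fully and half expressing nothing would read as 50%, yet could give a quite different yield. The narrow cytometry peaks exclude that, while agreement among independent transformants makes a stray mutation or extra copy unlikely.

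Could the leaders change the kind of protein made? Even without AUGs, initiation at a near-cognate codon could add an N-terminal extension. But such starts are usually inefficient, and a substantial extension should shift the band. Nothing here suggests an altered product, and the fusion is known to be fully active.

It may seem surprising that an unstructured leader lowers expression so much. Similar mRNA levels point towards translation, perhaps through loss of scanning ribosomes along the way. That mechanism is only a conjecture, but your experiment does not depend on it. You need different amounts of the same enzyme in otherwise comparable cells, and the shared locus, promoter and growth rates support that. The measurements were also made in the production host under production conditions, so there is no change of setting to worry about.

Take the 50-, 150- and 250-nucleotide strains forward and measure pigment yield in replicate cultures, plotting it against their measured enzyme levels. I am confident that they suit the purpose without redesign. Whether halving the enzyme halves the pigment is now the open question, and these strains are ready to answer it.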